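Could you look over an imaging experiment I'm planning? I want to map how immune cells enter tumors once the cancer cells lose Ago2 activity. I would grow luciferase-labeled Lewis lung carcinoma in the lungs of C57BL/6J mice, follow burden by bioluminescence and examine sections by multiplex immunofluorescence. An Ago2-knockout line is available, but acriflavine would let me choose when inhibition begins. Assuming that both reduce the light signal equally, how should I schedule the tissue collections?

Start with a pilot, because equal light signals can conceal opposite immune responses. In subcutaneous Lewis lung tumors, Ago2 deletion roughly triples leukocytes, whereas acriflavine at 12.5 mg/kg cuts them by about half, despite passing knockout and rescue controls. The drug also keeps slowing growth without T and B cells, which deletion cannot do. Its route remains unidentified. Not all labs get the same result, and your tumors will be in the lung, so check there.

1. Set up vehicle, acriflavine, knockout and wild-type groups, all carrying the same luciferase label.
2. Collect every group together around the fifth day of dosing and again near day 17 after implantation, or earlier if welfare requires.
3. Weigh dissected tumors and count CD45+ cells per milligram by flow cytometry with counting beads.
4. Follow burden for all four groups in both C57BL/6J and Rag2-deficient hosts.

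Build the imaging series around acriflavine only if it moves leukocytes in the knockout's direction and shares its reliance on adaptive immunity. Otherwise, make your maps from knockout tumors.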